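A hasty reader of a pull-down assay, in which beads collect one protein together with its partner, would dismiss any compound that fails to keep the pair apart. But inhibitors called molecular tweezers can stick to the beads, and then look useless despite working in solution.

Beads also confuse measurements of RNA loading into captured vesicles. They take up RNA themselves and keep some through cleanup, so even vesicles given no loading pulse seem full. Each time, a mere support has enough weakly adhesive area to shape the result.

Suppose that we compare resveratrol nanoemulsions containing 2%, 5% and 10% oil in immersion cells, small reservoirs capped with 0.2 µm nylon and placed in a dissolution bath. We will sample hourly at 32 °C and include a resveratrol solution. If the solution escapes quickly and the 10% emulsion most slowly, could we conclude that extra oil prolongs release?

The cap is our counterpart to the beads, with drug and droplets available to adhere. If oilier samples adhere more, they will seem to release slowly. That is unproven for these emulsions, but membranes that agree on dissolved quercetin can disagree on the order of its vesicle formulations. A fast solution and slow emulsion therefore establish neither prolonged release nor a suitable cap. Beads can be blocked with spare RNA, but we have no established blocker, so compare materials:

1. Presoak nylon and a second 0.2 µm membrane in bath medium, confirming that both wet.
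2. Run the solution and every emulsion, above all the 10%, about six times on each.
3. Fit rate and lag against the square root of time.
4. Sonicate cut-up membranes in ethanol for 15 minutes and assay the drug.
5. Reject a membrane combining slower release, longer lag and higher retention. Credit the oil only if its effect persists where retention and lag are small.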